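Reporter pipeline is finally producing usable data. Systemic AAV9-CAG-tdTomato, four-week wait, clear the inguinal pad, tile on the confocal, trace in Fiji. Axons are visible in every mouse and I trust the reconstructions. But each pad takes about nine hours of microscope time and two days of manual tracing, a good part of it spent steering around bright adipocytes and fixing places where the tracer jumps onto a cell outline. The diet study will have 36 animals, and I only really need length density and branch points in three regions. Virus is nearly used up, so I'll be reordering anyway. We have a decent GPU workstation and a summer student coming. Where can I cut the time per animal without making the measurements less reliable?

Change the promoter to EF1α when you reorder. CAG is lighting up your adipocytes, and EF1α should reduce that background while still labelling TH-positive and CGRP-positive axons. Neuron-specific hSyn is tempting, but with systemic AAV9 it can miss both classes in this pad, even with reporter staining. This varies between labs, so check coverage before committing.

1. Pilot AAV9-EF1α-tdTomato in two or three mice at your current dose and wait. Co-stain for TH and CGRP, compare coverage and axon density with your CAG pads, then buy one lot for all 36. Keep CAG if coverage drops.
2. Replace whole-pad tiling with a quick overview and perhaps five stacks per region, placed systematically from fixed landmarks. Subsample your existing reconstructions to check how many you need.
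3. Train ilastik or a U-Net on your GPU, then skeletonise. Have the student validate it blind against manual traces from both diets, especially branch points, where crossings inflate counts.

Record pad volume and adipocyte size too, because fat expansion lowers length density without any axon loss.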